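Give a well of primary endothelial cells 100 nanograms of plasmid, and you may barely detect its protein. You might call them poor producers. Probably, though, they have sensed foreign DNA and raised an immune response that suppresses the gene.

Cotton seedlings also notice delivery. The Agrobacterium that carries a reporter into them activates wound-responsive genes, so a promoter can look naturally active when it is responding to infection. In both cases, getting ready to measure has provoked the subject.

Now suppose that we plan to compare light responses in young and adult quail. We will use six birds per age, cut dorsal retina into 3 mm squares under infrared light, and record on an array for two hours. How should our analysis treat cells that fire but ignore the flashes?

Our intrusion is the scissors, and the possible reply is spreading depression, a wave of depolarisation that minor injury can start in bird retina. Those cells might be suppressed ones. Count them and we understate responsiveness; drop them and we select the survivors. Either could manufacture an age difference.

So settle the dissection before the exclusion rule. Experience with chicks is that corners tend to trigger waves. For quail that is a suspicion, but it is cheap to act on. Cut rounded pieces, 2–3 mm across, from areas that never folded, and sacrifice size if you must. Pilot these beside squares at both ages. If corners matter, the rounded pieces should show fewer milky fronts and steadier flash responses.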